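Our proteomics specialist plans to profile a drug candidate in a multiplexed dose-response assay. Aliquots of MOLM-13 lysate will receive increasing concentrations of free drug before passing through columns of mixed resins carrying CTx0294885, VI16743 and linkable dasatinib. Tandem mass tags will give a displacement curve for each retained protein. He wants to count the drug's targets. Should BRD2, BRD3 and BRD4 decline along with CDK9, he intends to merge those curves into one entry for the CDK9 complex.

A displacement curve shows that capture is specific, but it cannot show which protein touches the ligand, because partners leave with their targets. Merging these curves could therefore hide separate targets.

Chemically diverse kinase-inhibitor beads enrich BRD2, BRD3 and BRD4 together. For LY294002, direct binding to BRD4's first bromodomain is established. The three ligands in this column enrich BET proteins less certainly, two of them weakly, and bromodomain binding is only a possible explanation. Nor does the presence of BRD3 settle matters, since it associates with the CDK9-containing super elongation complex.

For this mixed column, the place to start is four extra channels from the same lysate: ligand-free resin, and mixed resin with vehicle, saturating JQ1, or MgATP. Keep the two competitors in separate samples. Direct binding to the resin is supported if the BET proteins exceed background, fall with JQ1 while CDK9 holds, and hold when MgATP removes CDK9. If BRD4 instead resists JQ1 and leaves with CDK9 under a selective CDK9 inhibitor, it is a passenger.

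Until then, he should keep the curves separate and list the BET proteins as putative direct binders, with indirect capture not excluded.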